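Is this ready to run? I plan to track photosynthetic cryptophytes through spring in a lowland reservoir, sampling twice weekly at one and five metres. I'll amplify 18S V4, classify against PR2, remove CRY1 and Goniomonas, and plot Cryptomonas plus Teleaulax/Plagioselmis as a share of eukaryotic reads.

Best answer: You're inferring a trait from classification alone. Identifiers often extend to populations nobody examined, which swell the intended group. A mouse genetic tool regarded as vessel-specific, for instance, also hits nerve sheaths in skin.

Your likely extras are cryptophytes with no visible chloroplast. They can far outnumber pigmented ones before the bloom, and probably receive the same genus assignments, though that's inferred. You could plot a photosynthetic peak that never existed.

So, not yet: removing CRY1 and Goniomonas isn't enough, and the curve itself should come from cells scored for plastids. Save Lugol's samples for settling counts every time. Put a second, formaldehyde-postfixed aliquot on a 0.8 µm filter within 24 hours for CryptoB CARD-FISH, and score chloroplast autofluorescence. Plot plastidic cells per millilitre by depth, with reads shown separately.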